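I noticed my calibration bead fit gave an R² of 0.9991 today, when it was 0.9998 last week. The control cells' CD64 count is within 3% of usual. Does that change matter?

No, that change doesn't matter. Both fits are excellent, and with only a handful of bead populations, a tiny shift in one peak or its gate is enough to move R² from 0.9998 to 0.9991. Your control cells are the better test of the whole assay, and 3% is well within ordinary day-to-day variation. Use today's curve and carry on.

For future runs, log the slope, intercept and control count, since R² can stay high even when the whole curve shifts. I'd only investigate if:

- The control moves outside its established range, or by more than about 10 to 15% if you haven't set one.
- The slope or intercept drifts steadily over several runs at the same settings.
- R² falls below your kit's acceptance limit, in which case check the bead gates and whether the brightest peak is on scale.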